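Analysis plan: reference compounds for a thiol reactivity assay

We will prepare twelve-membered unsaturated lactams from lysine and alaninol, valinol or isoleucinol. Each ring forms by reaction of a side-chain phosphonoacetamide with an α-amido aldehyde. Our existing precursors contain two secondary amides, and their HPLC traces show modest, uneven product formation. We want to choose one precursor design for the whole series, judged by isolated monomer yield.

Every precursor will carry 2,4-dimethoxybenzyl (Dmb) on the lysine ε-nitrogen. We will install it by reductive amination of Nα-Cbz-lysine with 2,4-dimethoxybenzaldehyde and NaBH₃CN before phosphonoacetylation, then remove it with acid after closure.

The central amide will stay unsubstituted. Although it looks like the natural place to bend the chain, it adjoins the aldehyde, and Dmb there can abolish ring formation. Steric obstruction is the likely cause but is unproven. Before committing the series, we will check one ε-Dmb precursor against its unsubstituted counterpart, confirming monomer by mass spectrometry.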